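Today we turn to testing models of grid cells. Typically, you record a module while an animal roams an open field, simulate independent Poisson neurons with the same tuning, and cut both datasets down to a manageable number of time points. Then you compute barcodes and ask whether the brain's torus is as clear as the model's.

A quick analysis of random time points would declare the brain's torus weaker, mistaking an effect of sampling for biology. Random points favor plain Poisson neurons and wash out the recorded torus. The most active points reverse that advantage.

So make both selections, equal in size, on both datasets, and present them together as your result. Add simulated neurons modulated by a shared oscillation, which should follow the recording. Support so far is limited to rats in open fields, so check the flip yourself, and never call a torus missing from one selection alone.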